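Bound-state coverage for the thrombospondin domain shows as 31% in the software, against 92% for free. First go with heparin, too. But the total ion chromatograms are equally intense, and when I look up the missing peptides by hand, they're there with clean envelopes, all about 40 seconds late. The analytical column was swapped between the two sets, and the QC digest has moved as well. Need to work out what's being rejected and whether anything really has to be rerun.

Most likely the software is rejecting good peptides because the new column has moved them outside the retention time window. The QC digest shifted too, and equal intensity with clean envelopes argues against heparin suppression or poor digestion. Probably nothing needs rerunning to recover coverage.

I'll check the rejection reason for a few missing peptides, then reprocess a copy with the bound runs aligned or offset by 40 seconds. Early, middle and late QC peptides will show whether one offset is enough. Failing that, I'll widen the window to about 60 seconds either side, keep the mass tolerance tight and check for misassigned neighbors. Coverage should return to near 92%, and any stragglers can be assigned by hand.

The remaining question is back exchange, since column and binding state changed together. Another 40 seconds at quench pH near 0 °C should cost little deuterium, but a small loss could mimic weak protection. I'll compare fully deuterated controls across the columns if I have them, or otherwise peptides that exchange completely in both states.

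If those agree within replicate scatter, I'll keep the data. If bound reads consistently low, or the conclusion rests on marginal differences, I'll rerun free on the new column with a few bound samples interleaved. Either way, the library retention times need updating before the next batch.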